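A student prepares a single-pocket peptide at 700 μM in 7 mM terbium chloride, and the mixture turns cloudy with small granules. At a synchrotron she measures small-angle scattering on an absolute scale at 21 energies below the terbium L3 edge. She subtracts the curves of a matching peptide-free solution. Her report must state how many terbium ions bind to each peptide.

**Question 1. Why might a uniform peptide–terbium sphere mislead her?**

It treats every terbium ion in a granule as bound. Subtraction removes the surrounding solution's signal but leaves any salt concentrated inside, so her answer could be around ten times too large.

**Question 2. What should she fit instead?**

She should use lognormally distributed spheres of peptide·Tbₓ (1), TbCl₃ (2) and water. Each solute's volume fraction φ, density d and formula mass M give n = φdN_A/M. With Z electrons per formula and water's electron density ρ_w, the contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, while n_Tb = xn₁ + n₂. After separating the nonresonant, cross and resonant curves by their energy dependence, she fits them simultaneously as Δρ²P, Δρ·n_Tb·P and n_Tb²P, where P describes the sphere population's scattering.

**Question 3. Which number belongs in her report, and how firm is it?**

She reports x, since n_Tb/n₁ includes salt. The salt phase is inferred and shares the complex's form factor, so she should show how x shifts with her parameter bounds. ICP-OES and ultraviolet absorbance on washed, redispersed granules take precedence if x remains loose.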